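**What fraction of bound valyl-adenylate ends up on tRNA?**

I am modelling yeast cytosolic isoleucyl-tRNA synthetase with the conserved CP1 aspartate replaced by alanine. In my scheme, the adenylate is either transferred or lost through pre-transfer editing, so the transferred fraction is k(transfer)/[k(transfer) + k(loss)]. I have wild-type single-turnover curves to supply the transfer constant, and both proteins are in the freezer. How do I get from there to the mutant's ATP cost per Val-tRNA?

**Accepted answer**

First obtain the mutant's own valine transfer constant. That substitution can slow synthesis from outside the synthetic site. Your cost is 1 + k(loss)/k(transfer), so a transfer constant three times too high makes the predicted waste three times too low.

Expect slower steady-state charging with the yeast mutant. Whether transfer itself slows is uncertain, since product release can limit turnover. Allow for anything from unchanged to fivefold slower.

Mix preformed enzyme-bound valyl-adenylate with limiting labelled tRNA, stopping reactions at three and forty wild-type half-lives. Their background-subtracted product ratio, f, gives k ≈ −ln(1 − f)/t, where t is the earlier time. Add points from a quarter to four mutant half-lives and fit an exponential. Verify the plateau and that doubling the enzyme preserves the rate.

Then measure the cost directly by following AMP and Val-tRNA formation in parallel steady-state reactions, both with the mutant. The ratio k(AMP)/k(Val-tRNA) is the ATP spent per product, and its reciprocal is your transferred fraction. A value near one means no detectable pre-transfer editing.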